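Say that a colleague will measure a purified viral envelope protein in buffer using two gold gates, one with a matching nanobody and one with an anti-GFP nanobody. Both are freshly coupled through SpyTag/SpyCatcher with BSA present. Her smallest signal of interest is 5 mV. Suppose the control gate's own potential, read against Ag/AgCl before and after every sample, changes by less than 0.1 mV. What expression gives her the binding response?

Let B be the sensing gate's response to the sample, d the drift common to both gates, and r any shift confined to the control. The measured changes are

ΔE(sensing) = B + d and ΔE(control) = d + r.

Their difference is therefore B − r. When nontarget protein raises the control, positive r imitates the fall caused by binding.

Here the control is measured independently around every sample, and subtracting it alters even her smallest signal by under 2%. It contributes no appreciable false signal. She should use the usual expression, **B ≈ ΔE(sensing) − ΔE(control)**.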